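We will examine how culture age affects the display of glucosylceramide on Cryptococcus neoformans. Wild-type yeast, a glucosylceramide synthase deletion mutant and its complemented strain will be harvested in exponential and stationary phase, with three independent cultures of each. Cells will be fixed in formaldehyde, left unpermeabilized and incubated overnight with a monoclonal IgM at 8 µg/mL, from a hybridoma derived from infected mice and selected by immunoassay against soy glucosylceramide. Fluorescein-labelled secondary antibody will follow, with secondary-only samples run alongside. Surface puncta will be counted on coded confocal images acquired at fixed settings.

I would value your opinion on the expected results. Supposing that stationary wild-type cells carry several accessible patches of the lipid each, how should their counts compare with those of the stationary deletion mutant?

Your comparison depends on the antibody finding the patches and having little else to bind in the mutant. Supply looks ample. At 8 µg/mL, IgM is about 9 nM, or roughly five trillion molecules per millilitre. With perhaps ten million cells per millilitre, that is half a million antibodies per cell, while a visible punctum needs only tens to hundreds. The capsule can slow IgM, but you have stipulated accessible patches, and overnight incubation is generous for binding at this concentration.

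The more serious question is whether the antibody recognises the ceramide portion, since the mutant retains inositol-containing sphingolipids and can accumulate ceramide precursors. To erase the difference, those lipids would have to form exposed clusters nearly as numerous and bright as the wild-type patches. That seems unlikely. Ceramide chains lie largely buried in membranes, with the sugar and adjacent polar groups facing the antibody, and the other complex sphingolipids have quite different, charged headgroups. Even a severalfold rise in free ceramide would poorly compensate for binding that is plausibly tens of times weaker. Selection against soy lipid also fits recognition of the glucose-bearing region shared by plant and fungal forms.

Stationary cultures may also contain damaged cells that trap IgM, which secondary-only samples would not reveal. However, these would probably be a minority with diffuse staining, and would be hard to mistake for several discrete puncta on most cells.

I would expect stationary wild-type cells to show clearly higher counts, around several puncta each, with the deletion mutant at or near zero and close to the secondary-only background. The complemented strain should return towards wild-type levels. Patches closer than roughly 250 nm will merge, slightly lowering the wild-type count, but the contrast should remain clear and would support glucosylceramide-dependent staining.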